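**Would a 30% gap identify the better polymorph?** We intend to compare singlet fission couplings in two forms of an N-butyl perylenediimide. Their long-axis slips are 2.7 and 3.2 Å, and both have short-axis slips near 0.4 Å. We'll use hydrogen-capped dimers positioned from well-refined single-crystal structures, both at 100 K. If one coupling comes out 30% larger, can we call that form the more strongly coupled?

**Best answer:** Unreliable geometry is the usual objection, but good structures at a common temperature take care of that. I'd look instead at the atoms being deleted from the region where the molecules meet. An interaction depends on what lies near the partner, including groups with no part in either molecule's own excitation, and their contribution can differ between arrangements.

Both your forms have slips that tend to put butyl hydrogens above the adjacent core. Having the same substituent doesn't make the errors cancel: restoring the chain can raise the coupling in one packing and lower it in a similar one. Your winner could really be the loser.

A 30% gap can't decide this, because spectroscopically silent chains can shift these couplings by up to a factor of about two, probably through such contacts. Keep at least ethyl, placed to reproduce each crystal's contacts, as methyl misses them too. Check both forms against full butyl at an inexpensive level, lengthen the cap if needed, and rank them only if the gap clearly exceeds the remaining discrepancy.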